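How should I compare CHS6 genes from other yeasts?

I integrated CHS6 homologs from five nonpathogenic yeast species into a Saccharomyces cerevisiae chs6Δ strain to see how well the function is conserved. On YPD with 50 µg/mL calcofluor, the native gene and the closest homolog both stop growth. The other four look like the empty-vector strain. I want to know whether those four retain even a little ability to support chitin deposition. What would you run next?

Retest them at the same 50 µg/mL, but on synthetic complete agar buffered to neutrality. A modest gain in chitin can be invisible on YPD. Yeast reportedly lays down more chitin on synthetic medium, so a weak homolog has a better chance of showing up there.

Don't rely on YPD with 100 µg/mL. That condition can inhibit cells with disturbed trafficking even when chitin is unchanged, and a foreign trafficking protein might cause such a disturbance.

Make a liter's worth of synthetic complete glucose agar in 900 mL. After sterilizing and cooling, mix in 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, before the dye. Unbuffered medium precipitates it. Spot a tenfold series on plates with and without dye, including the empty-vector and native-gene strains, and look for reproducible dye-dependent inhibition after two to three days at 30°C.

The basis for this is a small amount of work on suppressor mutations, so check your dose with a weak positive such as chs6Δ apl6Δ. Quantify chitin before declaring a homolog partly active or inactive.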